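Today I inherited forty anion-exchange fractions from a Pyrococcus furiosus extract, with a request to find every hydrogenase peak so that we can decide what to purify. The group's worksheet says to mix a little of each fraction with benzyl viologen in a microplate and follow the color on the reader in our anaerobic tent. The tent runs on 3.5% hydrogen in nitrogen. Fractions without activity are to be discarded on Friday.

My only substrate would be the tent's hydrogen, which gives about 30 µM in solution. Different hydrogenase forms cope differently with so little, so I could throw away a major peak that merely looked blank.

I will put each fraction in a stoppered cuvette with anoxic buffer and 1 mM benzyl viologen, flush with 100% H2 at the vented manifold, and read it sealed until no more fractions turn positive. That will be my inventory. I don't know whether these particular enzymes are affected, so I will run otherwise identical cuvettes under tent gas for comparison.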